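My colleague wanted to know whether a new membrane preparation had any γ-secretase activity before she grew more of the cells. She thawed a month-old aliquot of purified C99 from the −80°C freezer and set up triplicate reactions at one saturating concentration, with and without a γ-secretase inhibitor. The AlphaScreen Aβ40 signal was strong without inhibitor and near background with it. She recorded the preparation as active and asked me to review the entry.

Her conclusion stands. Stored C99 becomes a concern when a titration is used to estimate Km, because low-substrate signals can scatter, lag or step, probably through aggregates bridging the beads. That work calls for newly purified substrate and a check that reactions dilute proportionally.

She used only a saturating concentration, where frozen C99 can remain highly active, and asked a yes-or-no question. The inhibitor control ties the signal to γ-secretase. I signed off the entry and told her to go ahead with growing the cells.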